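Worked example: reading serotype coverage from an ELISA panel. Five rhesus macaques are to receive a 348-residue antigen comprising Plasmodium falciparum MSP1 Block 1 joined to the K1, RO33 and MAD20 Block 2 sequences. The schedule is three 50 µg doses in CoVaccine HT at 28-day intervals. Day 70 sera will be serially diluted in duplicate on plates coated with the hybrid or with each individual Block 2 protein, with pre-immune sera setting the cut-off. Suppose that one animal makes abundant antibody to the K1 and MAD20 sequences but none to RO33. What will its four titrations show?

The hybrid contains junctions that the parasite lacks, and antibodies to these could raise the titre on the hybrid plate. However, the individual Block 2 proteins lack those junctions, so such antibodies cannot distort the three titrations that measure coverage.

The K1 and MAD20 plates will give strong signals that fall with dilution to high endpoints. The RO33 plate will stay at pre-immune background, with no measurable titre. The hybrid will also give a high titre, probably similar to or above the stronger individual one, because it binds both antibody populations. This animal therefore shows three positive curves and one flat one, covering two of the three serotypes.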